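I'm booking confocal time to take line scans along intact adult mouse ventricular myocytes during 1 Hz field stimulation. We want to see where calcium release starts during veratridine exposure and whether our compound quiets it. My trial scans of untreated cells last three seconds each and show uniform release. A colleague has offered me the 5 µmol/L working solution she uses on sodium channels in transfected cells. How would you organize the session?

Spend the first part finding your dose, beginning about 250-fold below hers, at 20 nmol/L. She needs to modify enough channels to measure a current easily. You need only a few, because a paced myocyte carries extra sodium forward from beat to beat, and sodium/calcium exchange raises its calcium load until the stores release spontaneously. Nanomolar exposure should get you there within minutes. Her solution is likely to cause permanent overload, leaving nothing for your compound to reverse.

Pick cells with no unstimulated activity at baseline. Perfuse for longer than two minutes and scan the last 50 seconds continuously, with low laser power and a stimulus marker. Three-second scans can easily miss events. Count transients that fall between markers, keeping local sparks separate. Use less veratridine if the cell heads toward contracture, and small increments if nothing appears. This check matters because the starting value has not been widely replicated.

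Once activity is sustained and survivable, add your compound, recount, and remove it to see whether activity returns. Scan some untreated cells for equally long to check that the laser itself is not provoking release.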